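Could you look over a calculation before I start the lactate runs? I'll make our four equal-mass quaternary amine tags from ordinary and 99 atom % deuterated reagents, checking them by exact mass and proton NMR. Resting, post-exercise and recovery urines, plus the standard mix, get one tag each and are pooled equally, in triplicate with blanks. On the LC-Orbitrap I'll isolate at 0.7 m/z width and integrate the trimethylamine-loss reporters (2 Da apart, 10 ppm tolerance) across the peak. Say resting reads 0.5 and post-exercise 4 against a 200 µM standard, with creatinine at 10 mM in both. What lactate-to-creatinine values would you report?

The post-exercise signal is eight times the resting one, so I'd first consider spillover into the weaker channel. With 99 atom % deuterium, roughly 1% of molecules per labelled position carry a hydrogen instead. Those precursors are 1 Da light, though, and fall outside your 0.7 window. Moving a reporter by 2 Da takes multiple isotopic substitutions, which are far too rare to matter at eightfold. A urine interferent would have to match retention time, precursor and reporter mass within 10 ppm, which is unlikely.

So resting lactate is 0.5 × 200 = 100 µM, and post-exercise is 800 µM. Dividing by 10 mM creatinine, I'd report 10 and 80 µmol/mmol, respectively.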